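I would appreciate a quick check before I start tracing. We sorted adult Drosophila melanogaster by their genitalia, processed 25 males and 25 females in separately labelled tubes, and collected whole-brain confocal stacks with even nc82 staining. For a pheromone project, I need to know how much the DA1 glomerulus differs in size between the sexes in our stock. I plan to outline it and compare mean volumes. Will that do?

Outline DA1 in every stack using one boundary rule, with filenames coded to hide sex. Multiply the summed areas by slice spacing, average the two sides for each fly, and report the difference between group means with a Welch confidence interval.

Relying on glomeruli causes trouble when you must infer sex from the brain itself, because the protocerebral arch, ring and lateral junction distinguish individuals far better. Your flies were sexed by their genitalia and kept apart, so there is nothing to infer. DA1 is the structure your question concerns, and your plan is right.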